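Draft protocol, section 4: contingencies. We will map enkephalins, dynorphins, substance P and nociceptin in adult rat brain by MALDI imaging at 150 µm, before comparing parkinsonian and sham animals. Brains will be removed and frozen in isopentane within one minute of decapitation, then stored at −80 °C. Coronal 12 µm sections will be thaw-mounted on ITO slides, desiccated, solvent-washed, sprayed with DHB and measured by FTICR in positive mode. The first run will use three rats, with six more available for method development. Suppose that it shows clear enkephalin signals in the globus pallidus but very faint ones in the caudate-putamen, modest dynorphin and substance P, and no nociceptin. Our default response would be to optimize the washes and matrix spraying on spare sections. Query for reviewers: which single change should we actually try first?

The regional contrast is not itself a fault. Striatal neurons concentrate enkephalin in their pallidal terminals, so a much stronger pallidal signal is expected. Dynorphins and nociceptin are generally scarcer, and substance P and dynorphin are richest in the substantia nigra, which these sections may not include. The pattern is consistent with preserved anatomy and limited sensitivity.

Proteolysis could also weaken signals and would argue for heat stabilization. What matters is whether any step destroys the peptidases before they can act. Freezing only pauses them. They have the warm interval after decapitation, the time the brain takes to cool, and possibly another opportunity during thaw-mounting. Spare sections share that history, and no wash or spray can rebuild a cleaved peptide.

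This makes degradation possible, but neither the protocol nor the images show that it outweighs poor ionization. It took experiment to find, on evidence that is still limited, that even freezing at one minute permits large losses. Heating the fresh brain gives severalfold more signal for many intact peptides, preserves enkephalins in the caudate-putamen and can make nociceptin detectable. The accompanying slight flattening and small voids are tolerable at 150 µm, though finer imaging would need its own assessment.

The first change should therefore be heat stabilization. Use three development rats, start heating each whole, unfrozen brain in a conductive stabilizer at 95 °C within one minute of decapitation, complete the cycle and then freeze it. Keep washes, spraying and section levels the same as in the first run. Compare fragments with their parents within each region, for example substance P(1-9) with intact substance P. Rising parents with falling fragments would confirm preservation, since a general gain in sensitivity would raise both.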